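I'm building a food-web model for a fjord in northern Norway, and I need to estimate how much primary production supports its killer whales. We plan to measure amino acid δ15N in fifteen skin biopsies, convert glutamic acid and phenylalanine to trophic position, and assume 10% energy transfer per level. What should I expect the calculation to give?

Expect a roughly hundredfold underestimate, because that conversion puts these whales about two levels too low. Using the δ15N of proline and phenylalanine, trophic position = 1 + (Pro − Phe − 3.1)/4.5 gives plausible values in their skin.

Results differ between labs, and this formula can misrank species and, in killer whale teeth, diet groups. Test it first on skin from your population's whales of known diet, whose expected position is one above their prey's diet-weighted mean. If level and order match, use it for this population alone, carrying about 1.5 levels of uncertainty through the model.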